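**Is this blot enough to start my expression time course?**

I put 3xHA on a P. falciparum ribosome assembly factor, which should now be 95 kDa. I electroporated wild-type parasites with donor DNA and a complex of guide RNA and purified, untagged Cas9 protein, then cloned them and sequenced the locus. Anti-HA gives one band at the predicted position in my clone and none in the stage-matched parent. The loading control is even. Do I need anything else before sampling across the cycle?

**Best answer**

You delivered Cas9 as an untagged protein, so it cannot contribute to your HA signal, and you can go ahead.

People are wary of bands at this size when they have used a pDC2-type plasmid that expresses 3xHA-Cas9. That version can stay around after the drug is withdrawn, showing up at roughly 168 kDa and sometimes as a probable fragment at roughly 95 kDa. A parental lane cannot distinguish those from the target, so an additional Cas9-expressing line is needed. In your experiment, the donor was the only source of HA. The sequenced locus, matching size and negative parent are enough to assign the band.

For the time course, synchronise the clone tightly and collect samples about every eight hours through one cycle, making a smear each time. Load equal parasite numbers and include a parental lane. Probe as before and keep the exposures below saturation. Record a total protein stain too, because protein content and many housekeeping signals change with stage. Then repeat the series with a separately synchronised culture.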